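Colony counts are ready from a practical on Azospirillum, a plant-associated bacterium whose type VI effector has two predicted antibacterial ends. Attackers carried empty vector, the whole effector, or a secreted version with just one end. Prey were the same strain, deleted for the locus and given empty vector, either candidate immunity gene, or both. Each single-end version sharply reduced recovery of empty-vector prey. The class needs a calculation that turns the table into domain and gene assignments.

Each end kills the unprotected kin on its own, which gives both immunity genes something measurable to prevent. Self-competition fails when the producer's species resists a delivered domain even without immunity. That calls for a susceptible second species and an attacker lacking its other effectors. Here kin are susceptible to both ends, so the existing table is suitable.

Suppose prey carrying gene g would reach a count N(0,g) beside the empty-vector attacker. Domain d multiplies this by a survival fraction f, giving N(d,g) = N(0,g) × f. Taking logarithms isolates the killing:

K(d,g) = log₁₀ N(0,g) − log₁₀ N(d,g).

Protection is the killing that the gene removes:

P(d,g) = K(d,empty) − K(d,g).

Calculate P for all four domain and gene combinations in each replicate. A fully protective partner gives P close to K(d,empty), while an unrelated gene gives P near zero. Assign each domain to the gene that protects when the other does not. Finally, check that protection from the whole effector requires both genes.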